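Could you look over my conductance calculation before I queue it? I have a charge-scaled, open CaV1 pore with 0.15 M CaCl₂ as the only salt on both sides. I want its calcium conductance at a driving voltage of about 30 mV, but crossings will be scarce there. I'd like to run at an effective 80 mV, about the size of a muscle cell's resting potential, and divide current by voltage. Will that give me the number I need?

People commonly raise the voltage to gather crossings faster, and the flaw in that habit appears when calcium and sodium compete. In mixed salt, this kind of CaV1 model favors calcium by tens to one at 100 mV and shows essentially no preference at 200 mV.

Your box has no competing cation, however, and you are asking for conductance. The model's single-salt current–voltage curve is linear over the physiological range, which includes both your voltages. The slope at 80 mV therefore serves for 30 mV, and you collect events between two and three times as fast.

Set the field so that the charge-scaling factor times the input field times the box height is 80 mV. After equilibration, count the net number N of complete Ca²⁺ crossings in time t. The current is I = 2eN/t, where e is the elementary charge, and with identical solutions on both sides the conductance is I/V. Use independent replicas for the error bar, and quote the calcium concentration with the result. Go ahead and queue it at 80 mV.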